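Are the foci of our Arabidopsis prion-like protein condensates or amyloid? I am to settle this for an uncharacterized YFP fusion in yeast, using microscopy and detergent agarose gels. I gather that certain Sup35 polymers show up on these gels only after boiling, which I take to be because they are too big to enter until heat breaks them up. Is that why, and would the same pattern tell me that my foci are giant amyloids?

I'm mixing an observation with its interpretation. Ogataea methanolica Sup35 N and NM fusions to YFP, expressed in S. cerevisiae, give polymers that partly survive boiling, and the N polymers enter only once boiled. That much is solid. Very heat-stable amyloid, initially too bulky for the gel, is the best guess at why, but lysis or heating might instead create nonamyloid material that smears. So that pattern wouldn't establish size or structure, and my plant protein may not even show it.

Still, an unheated lane alone could make me mislabel amyloid as condensate, while boiling erases some other amyloids. I'll compare aliquots in SDS loading buffer after 7 minutes at room temperature or 7 minutes of boiling, beside a heat-sensitive amyloid that must collapse.

In cells, I'll use 30 μM thioflavin T for 20 minutes, and 10% 1,6-hexanediol with a permeabilizer for 10 minutes. Condensates can become hexanediol-resistant too, so I need both.

I'll favor amyloid if either lane smears, collapse or no collapse, and the foci both stain and persist.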